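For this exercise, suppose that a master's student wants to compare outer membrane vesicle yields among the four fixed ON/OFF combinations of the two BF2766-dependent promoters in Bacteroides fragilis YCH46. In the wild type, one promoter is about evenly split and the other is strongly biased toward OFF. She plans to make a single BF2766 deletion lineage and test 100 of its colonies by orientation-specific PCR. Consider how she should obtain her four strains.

The hundred colonies represent only one construction, and it removes the enzyme that could diversify them.

**1. How should she begin?**
She should type a few mutants from each of several independent lineages, keeping whatever combinations appear. In YCH46, BF2766 deletion locks both promoters and can deliver only one combination, even with one promoter evenly split beforehand.

**2. How does she seek the rest?**
She returns BF2766 to one mutant on a replicating, nonintegrating plasmid under selection and confirms both orientations of each promoter by PCR. She then passages several cultures without antibiotic and types about 30 sensitive clones. After restreaking, she verifies that plasmid and gene are absent and that orientations hold.

**3. Her partner asks, "Is that certain to get us all four?"**
No particular screen is certain. The procedure yields all four in YCH46, but 30 independent clones give about 95% odds only for a combination present at 10%. Nor is it known to surpass other approaches. She should use it for the gaps, screen further for rare combinations, and try allelic exchange if one never appears.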